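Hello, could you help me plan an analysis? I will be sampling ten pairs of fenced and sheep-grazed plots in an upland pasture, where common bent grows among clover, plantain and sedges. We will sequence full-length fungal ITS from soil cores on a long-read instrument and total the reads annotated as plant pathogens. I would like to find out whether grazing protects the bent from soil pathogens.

Break that total down first, because one fungus, perhaps living on the clover or sedges, could supply most of a grazing effect. Dependence on one taxon is known from grass pots, so check it in your pasture.

Find the dominant responding taxon, fit your paired model with and without it, and compare effect sizes. Verify the leading taxa's identities and look up their hosts. If the effect persists among plausible pathogens of bent, test mechanisms involving bent. If it fades, attribute it mostly to that taxon. Where its host is doubtful, try inspecting bent and its neighbours separately for infection before claiming protection.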